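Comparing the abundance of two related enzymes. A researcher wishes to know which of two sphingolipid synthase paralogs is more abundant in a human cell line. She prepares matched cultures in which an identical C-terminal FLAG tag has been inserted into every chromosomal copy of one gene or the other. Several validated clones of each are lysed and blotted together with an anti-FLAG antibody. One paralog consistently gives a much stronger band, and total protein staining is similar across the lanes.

The interpretation of unequal bands depends on what drives expression. When related proteins are made from transfected plasmids, even a shared vector may constrain one coding sequence far more than the other. Both must then be examined in a backbone with a different 5′ untranslated region before the gap is credited to the proteins.

Here, the tags are in the chromosomal genes. Each enzyme is made under its own promoter and leader, with no expression vector involved. Any influence of those native sequences is part of the abundance being measured, so ordinary quantitative blotting is appropriate.

Run a dilution series of each lysate and select loads at which signal is proportional to input. Subtract local background, divide each FLAG signal by the total protein signal in its lane, and calculate the ratio between paralogs. Repeat with independent cultures of the clones and report the ratio with its uncertainty.

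Provided that the proteins extract and transfer comparably, the stronger band identifies the more abundant tagged paralog in this cell line. Explaining the difference would require separate measurements of mRNA, synthesis and turnover.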